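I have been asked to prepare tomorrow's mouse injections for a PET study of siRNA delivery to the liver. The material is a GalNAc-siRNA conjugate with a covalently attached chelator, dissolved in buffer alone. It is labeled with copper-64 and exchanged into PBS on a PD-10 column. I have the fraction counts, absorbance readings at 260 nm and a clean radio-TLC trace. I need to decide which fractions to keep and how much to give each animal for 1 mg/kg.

There is no polycation in this preparation. The targeting sugar and chelator are bonded to the RNA, so what comes off the column is a solution of individual duplexes.

I would worry about this purification if the siRNA were held in nanoparticles by charge. Desalting those into PBS can create micron-scale aggregates, which may lodge in lung capillaries even when the TLC looks perfect. They call for a 0.22 µm PVDF filter, size checks and a dose recalculated from the filtrate. My conjugate has no such assembly to destabilize, and it is readily soluble in PBS. I see no reason to develop an aggregate removal step.

I will follow our ordinary procedure. I will pool the early fractions in which counts and absorbance peak together, leaving the later fractions containing unbound copper. After our normal sterility steps, I will determine the RNA concentration by absorbance and measure the activity per milliliter. A 25 g mouse needs 25 µg, so I will divide that by the concentration and confirm that the volume is allowed and carries enough activity.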